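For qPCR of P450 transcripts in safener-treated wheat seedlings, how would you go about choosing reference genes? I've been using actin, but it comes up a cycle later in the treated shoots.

I would test five or six candidates and normalise to the geometric mean of the best two or three.

1. Try Ta54227 (cell division control protein), Ta2291 (ADP-ribosylation factor), Ta2776 (RNase L inhibitor-like protein) and EF1-alpha alongside actin.
2. Check for single melt peaks, 90 to 110% efficiency and clean no-RT controls, and establish which homoeologues each pair amplifies.
3. Run at least three biological replicates per treatment and time point, using equal amounts of DNase-treated RNA, then rank stability with geNorm and NormFinder.

If every candidate comes up a cycle later in treated shoots, suspect RNA input, quality or reverse transcription. If only actin shifts, drop it, because it would inflate your P450 induction about twofold. Your existing cDNA will do for this check.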